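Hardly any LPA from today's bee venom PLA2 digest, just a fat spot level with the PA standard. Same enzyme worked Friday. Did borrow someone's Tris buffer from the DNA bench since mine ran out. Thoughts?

My bet is that you borrowed TE. Bee venom PLA2 needs calcium, and the EDTA would chelate it and leave your PA undigested. Even plain Tris could do this if your usual buffer supplies the calcium. Check the label or ask the owner.

Your PA should still be usable:

- If you have reaction mix left, add CaCl2 to about 5 mM above the EDTA concentration (1 mM in standard TE), add fresh enzyme and incubate again. Avoid a big excess, because calcium aggregates PA.
- If it's all extracted, dry it down and redigest in a fresh batch of your own buffer. A typical recipe is 50 to 100 mM Tris at pH 8 with 5 mM CaCl2, plus your usual detergent or ether.

To confirm, run small digests in borrowed buffer, borrowed buffer plus calcium, and fresh buffer, then compare them on one plate:

- If calcium rescues it, you have your answer.
- If only fresh buffer works, check the pH. DNA buffers often contain just 10 mM Tris, which acid carried over with the PA can overwhelm.
- If none works, remove all chloroform, sonicate the PA until it is fully dispersed, and try a new enzyme aliquot.

When you extract the repeat, acidify and use butanol, since LPA is easily lost to the aqueous phase in a neutral chloroform extraction.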